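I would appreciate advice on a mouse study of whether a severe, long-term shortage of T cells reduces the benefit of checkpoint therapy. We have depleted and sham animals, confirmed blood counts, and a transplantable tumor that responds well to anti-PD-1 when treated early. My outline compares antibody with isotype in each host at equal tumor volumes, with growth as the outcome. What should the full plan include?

Your most important choice is how demanding the tumor is when treatment begins. Small immunogenic tumors can respond with few T cells, whereas advanced ones may resist treatment in any host. Either makes the groups look alike despite equal volumes.

1. Run your four arms at several sizes, from just palpable through 100–200 mm³. Experience with larger tumors varies among laboratories, so check this yourself.
2. Keep antibody alone if it distinguishes the hosts.
3. If advanced tumors are unresponsive even in shams, pilot local irradiation and cisplatin in every arm, followed by antibody on days 2, 5 and 8. Antigen release probably makes expansion in draining nodes the bottleneck, favoring shams.
4. Require temporary slowing from chemoradiotherapy and a clear additional antibody effect in shams. If both hosts benefit equally, try a tougher setting before dismissing lymphopenia.
5. Test the host × treatment × time interaction in a mixed model of log volume, and report all settings.

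The chemoradiotherapy approach has narrow support, and its conclusions cover only blockade given after that pretreatment.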